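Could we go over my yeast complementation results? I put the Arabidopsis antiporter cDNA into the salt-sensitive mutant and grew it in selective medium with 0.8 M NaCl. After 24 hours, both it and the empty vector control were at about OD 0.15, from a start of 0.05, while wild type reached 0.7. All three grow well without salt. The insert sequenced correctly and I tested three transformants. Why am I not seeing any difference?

My best bet is that 0.8 M NaCl is too harsh to reveal a partial rescue. Plant antiporters often restore only some tolerance, and your mutant managed fewer than two doublings, leaving little room to see a difference. Try 0, 0.2, 0.4, 0.6 and 0.8 M, starting from log-phase cultures and reading at 24, 48 and 72 hours. Alongside, spot tenfold dilutions on the same concentrations and give them three to five days at 30 °C, since spots often show modest rescue better.

Next I'd suspect the medium, because the potassium in standard yeast nitrogen base can mask differences in sodium handling. The usual alternative is arginine phosphate medium with about 1 mM KCl. Strains lacking the ENA pumps are very sensitive in it, so start with 25 to 200 mM NaCl.

The third possibility is poor expression or targeting, which sequencing and three transformants don't exclude. If the promoter is GAL1, pregrow in raffinose and assay in 2% galactose without glucose. Otherwise, check a GFP-tagged version by microscopy and western blot, warming samples at 37 °C because boiling aggregates membrane proteins. No protein calls for a stronger promoter or codon optimisation, while protein stuck in the ER may do better at lower expression.

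Finally, the antiporter may need activating. If yours is SOS1, the full-length protein is autoinhibited and rescues weakly, so coexpress SOS2 and SOS3 or use a version lacking the inhibitory tail. If it's an NHX and your mutant lacks NHX1, hygromycin B at around 25 to 100 µg/mL often gives a clearer test than salt.

I'd run the salt series first, including the deleted yeast gene in the same vector if you can. If that also fails, look at the vector, induction or other mutations in the strain. If it rescues and yours doesn't at any concentration, move on to the low-potassium medium and the protein checks.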